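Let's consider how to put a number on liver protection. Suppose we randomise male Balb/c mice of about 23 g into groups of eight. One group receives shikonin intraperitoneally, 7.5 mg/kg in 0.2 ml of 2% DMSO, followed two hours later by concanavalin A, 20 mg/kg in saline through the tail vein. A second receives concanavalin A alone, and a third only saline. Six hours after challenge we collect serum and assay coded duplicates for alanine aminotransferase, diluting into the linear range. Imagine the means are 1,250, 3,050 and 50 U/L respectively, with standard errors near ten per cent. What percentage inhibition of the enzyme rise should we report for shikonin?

I'll start with the alanine aminotransferase (ALT) inside hepatocytes. Concanavalin A provokes immune injury, and the enzyme leaks into blood. Some remains in the liver and some is cleared, but clearance takes many hours, so serum at six hours should reflect release up to then.

Could the DMSO, given only with shikonin, alter that release? I calculate 4 µl per mouse, or roughly 0.19 g/kg, well below the gram-per-kilogram doses usually associated with liver effects. Even if it doubled baseline ALT, the extra 50 U/L would move my answer by under two percentage points. Substantial protection from so little solvent is also unlikely, although a vehicle-matched challenge group would be tidier.

Next the blood clots, leaving soluble ALT in the serum, and the assay converts its activity into an absorbance change. Could shikonin, a coloured quinone, follow it and interfere? The entire dose is only about 0.17 mg, and after eight hours of distribution and metabolism, followed by dilution of the serum, I would expect far too little to explain a gap of 1,800 U/L. Working in the linear range also keeps substrate exhaustion from trimming the high readings.

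Finally, I subtract the enzyme present without injury. The rise is 3,000 U/L with concanavalin A alone and 1,200 U/L with shikonin, giving 100 × (1 − 1,200/3,000). I would report 60% inhibition of the ALT rise at six hours, with a propagated standard error of roughly six percentage points.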